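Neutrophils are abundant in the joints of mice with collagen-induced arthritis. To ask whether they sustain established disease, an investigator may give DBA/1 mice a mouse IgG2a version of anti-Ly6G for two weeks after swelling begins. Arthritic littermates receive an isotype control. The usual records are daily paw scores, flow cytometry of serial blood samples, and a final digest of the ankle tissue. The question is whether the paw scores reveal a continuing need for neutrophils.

A depletion is interpretable only when gains in other cells have been sought as carefully as losses. Murinized anti-Ly6G can clear neutrophils yet increase monocytes, which are themselves capable of inflaming a joint. Unchanged scores might therefore conceal compensation, and changed scores might have two causes. The evidence is limited and comes largely from skin and blood, so joints must be checked directly.

Add counting beads and report both cell types per microliter and per ankle, because proportions are distorted by depletion itself. Recognize neutrophils without the masked Ly6G epitope, as CD11b+ Ly6C-intermediate leukocytes lacking Siglec-F and, in blood, CD115. Count CD115-positive monocytes in blood and Ly6C-high monocytes in the digest. Compare each with arthritic controls as a ratio with a confidence interval, including samples taken just before redosing.

Sustained depletion with demonstrably stable monocytes permits the usual reading. A monocyte increase requires a second, separately controlled experiment before the scores are interpreted. Rat 1A8 is a candidate, although it depletes less well. It qualifies only if fresh counts show substantially fewer joint neutrophils and unaltered monocytes.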